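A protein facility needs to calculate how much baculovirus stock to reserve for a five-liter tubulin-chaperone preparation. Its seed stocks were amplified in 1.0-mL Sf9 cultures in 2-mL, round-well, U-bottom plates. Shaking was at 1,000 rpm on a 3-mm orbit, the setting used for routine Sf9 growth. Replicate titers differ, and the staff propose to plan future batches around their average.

The speed was chosen for uninfected cells, yet these titers came from swollen ones. Sinking velocity follows diameter squared, so 25% swelling gives 1.25² ≈ 1.6 times faster settling. Shaker acceleration follows rpm squared, so 1,000 rpm delivers (1,000/1,200)², about 70%, of that at the working speed of 1,200. Averaging could build settling losses into the plan. Amplify again at 1,200 rpm. Because that setting has limited backing, confirm that resuspending infected wells does not raise upper-liquid counts. Then titer again and calculate stock volume as cell number × infectious units wanted per cell ÷ titer.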